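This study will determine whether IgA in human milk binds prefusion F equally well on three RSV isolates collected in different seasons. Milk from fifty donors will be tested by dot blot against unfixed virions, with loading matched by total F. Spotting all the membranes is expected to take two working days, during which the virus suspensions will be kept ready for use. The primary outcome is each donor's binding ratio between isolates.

Antigen quality will be established before any ratios are interpreted. Matching total F is insufficient, because a cold-sensitive isolate can keep all of it through a day at 4 °C while losing much of its prefusion signal. Such sensitivity is common but uneven, so refrigerated suspensions could mimic an antigenic difference between seasons.

By default, fresh suspensions will be used for each session, held in PBS at 20 °C and spotted within two hours, as prefusion F also declines at that temperature. Ice will not be presumed safe.

Because conformational data are sparse and may not extend to membranes, each isolate will be checked at 4 °C and 20 °C after 0, 2, 12 and 24 hours, and after any longer planned hold. Cold purification time will count as exposure. Triplicate spots will supply background-corrected AM22 (P) and palivizumab (T) signals. We will report I = P/(P + T) divided by baseline I, which describes relative retention and is not a molecular fraction.

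The condition with the highest retention and sufficient T will be adopted. Every membrane will carry both controls, and those falling well below baseline will be repeated.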